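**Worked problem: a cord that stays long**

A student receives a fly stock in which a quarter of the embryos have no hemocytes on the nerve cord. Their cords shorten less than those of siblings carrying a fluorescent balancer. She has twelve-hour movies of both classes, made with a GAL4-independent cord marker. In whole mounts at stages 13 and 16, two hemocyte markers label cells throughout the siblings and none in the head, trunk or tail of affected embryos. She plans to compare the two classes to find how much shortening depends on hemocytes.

The head contains no hemocytes, even at stage 13. This matters because an empty cord can arise in two ways. When migration is blocked, as with dominant-negative Rac, living hemocytes crowd the head and go on secreting collagen IV. Those embryos suffer gut herniation and cord distortion, and their condensation defect exceeds the effect of losing the cells. In this stock, however, there is no stranded population to overload the head. The cells are missing before condensation starts and are still missing later, while the labeled siblings show that the stain worked. The student's direct comparison is sound, and she needs no new cross.

She should proceed as follows.

1. Sort the movies by the balancer signal and align them by age, beginning at stage 15.

2. Look through each recording for a herniated gut or a kinked or broken cord, as in any condensation assay. State how often these occur and treat such embryos as a separate group.

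3. Mark the tail of the cord and measure cord length at intervals of a few minutes. Compare the classes during the first three hours or so, when the tail normally moves quickly toward the head, and during the following nine, when shortening is slower and symmetric.

4. Find S = (initial length − final length)/initial length for every embryo, and average within each class.

5. Calculate 1 − S(affected)/S(sibling). A value of zero means that shortening proceeds fully without hemocytes, and a value of one means that none occurs.

If spare embryos are available, a collagen IV stain can document the expected reduction on the cord. She can report her result as the proportion of shortening lost without hemocytes. Because these cells also clear corpses, among other tasks, the number describes their whole contribution and does not single out collagen.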